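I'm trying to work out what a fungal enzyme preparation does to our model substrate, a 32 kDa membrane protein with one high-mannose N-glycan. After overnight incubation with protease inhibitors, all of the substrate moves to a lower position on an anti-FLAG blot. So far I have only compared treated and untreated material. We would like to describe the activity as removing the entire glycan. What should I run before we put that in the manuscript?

A downward shift would also occur if the preparation left one sugar attached, so you need references for both outcomes.

Digest one portion of substrate completely with Endo H, leaving one GlcNAc, and another with PNGase F, leaving none. If you denature in SDS, add nonionic detergent before PNGase F. Do not skip either reference on the grounds that they differ by just 0.2 kDa. Migration depends on more than mass, and at this protein size the Endo H product can run perceptibly higher.

Load untreated substrate, the Endo H digest, the PNGase F digest and your fungal product consecutively, with thin, evenly matched bands. Everything depends on whether the two references separate on repeated gels, which is not established for proteins generally. If they merge, leave the claim open. If they separate, a match to PNGase F supports full removal, and a slightly slower band suggests a remnant.

Also try PNGase F on your product. A further drop confirms residual glycan, but no change proves little, because a lone GlcNAc resists cleavage. Use mass spectrometry to identify any remnant.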